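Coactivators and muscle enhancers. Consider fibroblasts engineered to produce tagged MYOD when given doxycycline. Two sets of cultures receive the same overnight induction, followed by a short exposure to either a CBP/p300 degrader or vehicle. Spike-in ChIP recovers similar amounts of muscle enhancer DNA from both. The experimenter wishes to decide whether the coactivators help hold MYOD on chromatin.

Equal induction need not yield equal protein. Brief CBP/p300 loss can increase transgene expression, and more MYOD binding less well may give the same signal. Spike-ins do not adjust for this. Quantify nuclear tagged MYOD by immunoblot under the exact ChIP schedule. Where levels differ, titrate doxycycline in the treated cultures until they match the controls, then repeat the ChIP, confirming abundance and degradation in those cells. Only then does preserved signal argue against dependence. The increase is known from just one line, so measure it before altering any dose.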